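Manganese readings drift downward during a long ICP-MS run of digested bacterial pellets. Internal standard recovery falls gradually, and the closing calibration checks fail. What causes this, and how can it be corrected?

The likeliest cause is salt and residual organic matter depositing on the cones, progressively reducing sensitivity.

1. Inspect and clean the sampler and skimmer cones, then condition them with sample matrix before recalibrating.
2. If the cones are clean, check for a partly blocked nebulizer or worn pump tubing. Changed backpressure suggests the former, and slow or pulsing uptake the latter.
3. Prevent recurrence by digesting completely, diluting below 0.2% dissolved solids, and rinsing longer with 2% nitric acid.
4. Use an internal standard near manganese in mass, such as scandium or gallium, and run checks every ten samples, recalibrating if they deviate by over 10%.

Rerun everything after the last passing check, since the failures show that the internal standard did not compensate adequately. Randomize sample order so drift cannot mimic biology.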